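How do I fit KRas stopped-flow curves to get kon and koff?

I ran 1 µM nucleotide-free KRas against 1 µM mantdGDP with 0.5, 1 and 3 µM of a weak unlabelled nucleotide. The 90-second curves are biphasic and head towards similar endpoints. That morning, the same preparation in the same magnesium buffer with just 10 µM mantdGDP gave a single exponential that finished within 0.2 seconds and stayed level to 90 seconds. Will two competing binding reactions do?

Yes, two reactions will do. You would need a third if part of your KRas were slowly emerging from a state unable to bind nucleotide, since its late binding would be mistaken for competitor release. Such protein would also bind late with mantdGDP alone. Your morning run finished in a fraction of a second and stayed level over the full window, so you can read the extra phase as probe replacing competitor.

Here is how to proceed.

First, choose software that integrates rate equations. Your protein and ligands are at comparable concentrations, so the free concentrations change during each shot, and rates from exponential fits will not equal the constants you want.

Second, write P + M ⇌ PM for mantdGDP and P + U ⇌ PU for the unlabelled nucleotide. Enter the concentrations in the observation cell, with all the protein initially present as P. Define the observable as a baseline plus a scale factor times [PM].

Third, lock the mantdGDP off-rate at roughly 10⁻⁴ s⁻¹. Hardly any probe leaves in 90 seconds, so the fit cannot estimate it. Seed both on-rates at 5 µM⁻¹ s⁻¹ and the competitor's off-rate at something like 0.1 s⁻¹, and let these three vary.

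Fourth, fit the three competition curves and the morning run in one calculation with linked rate constants. Give the morning run its own baseline and scale, because it contains ten times as much fluorophore. It anchors the probe's on-rate, which should be close to its observed rate divided by 10 µM. The changes across the competition series then supply kon and koff for U.

Finally, calculate Kd = koff/kon and check for systematic deviations in every curve. The model should reproduce both the smaller burst at higher competitor concentrations and the similar endpoints. If it does, your analysis is complete.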